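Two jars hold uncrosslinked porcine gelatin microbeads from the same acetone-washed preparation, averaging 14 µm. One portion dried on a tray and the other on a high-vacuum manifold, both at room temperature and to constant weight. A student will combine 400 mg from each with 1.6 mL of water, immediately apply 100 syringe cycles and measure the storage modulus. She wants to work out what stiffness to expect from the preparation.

Equal composition suggests equal stiffness, but that overlooks how the gel forms.

1. Shear joins beads whose surfaces are hydrated. Let w(i) be the hydrated fraction during cycle i.
2. As a rough model, productive mixing is S = w(1) + w(2) + … + w(100). At fixed bead size and air content, stiffness rises with S.
3. High vacuum slows wetting even without heating. It lowers the early terms, so the manifold portion should give a softer gel.
4. Prior soaking brings every term close to one, so S approaches 100 for either jar.

She should therefore rest the manifold portion in water for 60 minutes before shearing. For immediate mixing, she should dry future beads in a thin, ventilated layer at atmospheric pressure, 25 °C and about 25% relative humidity for 24 hours, then seal them at stable mass without any vacuum. A 20 µL droplet should vanish in about a second.

The evidence comes from a single gelatin, so she should check step 4 with three rested and three immediately mixed samples.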